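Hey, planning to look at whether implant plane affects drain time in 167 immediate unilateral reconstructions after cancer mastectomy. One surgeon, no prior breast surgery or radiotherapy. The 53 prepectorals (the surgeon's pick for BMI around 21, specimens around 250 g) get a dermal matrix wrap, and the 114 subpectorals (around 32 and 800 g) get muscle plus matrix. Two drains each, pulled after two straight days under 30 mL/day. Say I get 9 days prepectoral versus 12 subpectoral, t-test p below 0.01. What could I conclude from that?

The first thing I'd look at is how patients got into each group. Your surgeon puts slim women with small breasts in one plane, and heavier women with specimens over three times the weight in the other. A larger mastectomy leaves more raw surface, more divided lymphatics and more dead space, and higher BMI also goes with longer drainage. The removal rule adds to this, because 30 mL/day is an absolute threshold that a large wound takes longer to reach even when healing equally well. As a rough illustration, if output halves every three days, twice the starting output would produce your entire gap.

The materials also do more than support the implant. Dermal matrix can promote fluid until it integrates, and a wrap generally uses more than a sling, while lifting the muscle creates its own oozing surface. These could plausibly shift drainage in opposite directions, so you are really comparing two techniques, including their coverage. The drains irritate tissue too, but with two in everyone, that is unlikely to explain much.

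Adjusting for BMI and specimen weight probably won't rescue the comparison. With groups centred on 21 versus 32 and 250 versus 800 g, there may be almost no comparable patients, so a regression would mostly extrapolate and propensity matching would find few pairs.

You could conclude that this surgeon's prepectoral patients had their drains out about three days sooner, but not that the plane was responsible. The p value argues against chance, while body and breast size could explain the whole difference or even hide a prepectoral disadvantage. Plot BMI against specimen weight by plane, and check how drain time varies with size within each group. If there is a useful overlap, compare within it. Otherwise, report the result descriptively and find a cohort in which similar patients received both techniques.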